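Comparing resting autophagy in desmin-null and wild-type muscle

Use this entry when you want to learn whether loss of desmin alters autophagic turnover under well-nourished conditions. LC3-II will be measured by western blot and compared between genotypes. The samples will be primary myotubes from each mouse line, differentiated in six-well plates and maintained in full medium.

In live fed mice, colchicine at 0.4 mg/kg/day usually raises muscle LC3-II, but labs differ, so wild types are checked first and a persistent lack of response calls for fasted groups. These samples are cultured myotubes, in which bafilomycin A1 raises LC3-II without starvation. Follow the standard procedure.

1. Bring both genotypes to the same stage of differentiation, because maturity affects autophagy.
2. Keep all wells in full medium, since removing nutrients would change the measurement from basal to induced flux.
3. Treat matched wells with bafilomycin A1 or an equal volume of DMSO, using the lab's established concentration and time. The drug stops lysosomal degradation, so LC3-II collects.
4. Blot both genotypes together with a loading control and a positive lysate. These correct for protein input and confirm detection.
5. Subtract normalized LC3-II in DMSO wells from that in bafilomycin wells, because the untreated level alone cannot separate formation from removal.
6. Repeat with independent cell preparations to capture biological variation, and report the genotype comparison as basal flux.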